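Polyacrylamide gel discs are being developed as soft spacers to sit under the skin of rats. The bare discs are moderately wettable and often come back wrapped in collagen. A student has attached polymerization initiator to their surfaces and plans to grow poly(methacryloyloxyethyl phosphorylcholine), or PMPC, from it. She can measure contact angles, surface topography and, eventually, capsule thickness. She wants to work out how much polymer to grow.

The usual approach is to grow polymer until water spreads completely, but a contact angle cannot separate hydration from texture. On a wettable surface, Wenzel's relation gives cos(apparent angle) = r × cos(smooth angle), where r is true area divided by projected area. Roughening therefore lowers the angle too. Micrometre growth can roughen a gel, probably explaining why it can wet perfectly yet provoke far more fibrosis than no coating.

We therefore need short chains. Consumed monomer is shared among all growing chains, so repeat units per chain ≈ monomer consumed/(surface initiator + free initiator), all in moles. Surface initiator is scarce, so on its own it permits enormous chains. Add plenty of free, sacrificial initiator and the surface term becomes negligible:

Degree of polymerization ≈ conversion × [monomer]/[free initiator].

A tenfold ratio thus limits chains to about ten units, which gives this procedure.

1. Immerse the discs in water containing 500 mM monomer, 50 mM 2-hydroxyethyl 2-bromoisobutyrate, 10 mM NaBr, and CuBr₂/tris(2-pyridylmethyl)amine at 1:4. The nominal 50 mM catalyst is unusually high, so pilot lower loadings and measure residual copper.
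2. Sparge with argon for at least 30 minutes, irradiate at 365 nm for 20 hours, and wash thoroughly.
3. Obtain conversion from vinyl NMR signal loss against an internal standard, and calculate chain length.
4. Confirm grafting by surface phosphorus. Expect little change in contact angle and no distinct layer in electron microscope cross-sections.
5. Run optical profilometry on coated and bare discs with identical settings. Aim for about 1.5 µm RMS and no rougher than bare. If roughness rises severalfold, start again with more free initiator.
6. Compare capsule frequency, thickness and collagen per area against bare implants.

That last step is necessary because the evidence comes from one mouse strain, site and duration, and roughness has not been isolated as the cause.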